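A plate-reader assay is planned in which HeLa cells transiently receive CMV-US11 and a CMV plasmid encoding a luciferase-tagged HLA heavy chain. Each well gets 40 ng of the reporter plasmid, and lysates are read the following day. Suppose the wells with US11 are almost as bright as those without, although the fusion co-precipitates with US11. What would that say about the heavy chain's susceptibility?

Question 1. The reporter is expressed from CMV. Why does that matter for interpreting the bright wells?

Answer. Class I produced this abundantly can stay largely stable in HeLa despite being bound by US11. Bright wells therefore fit either a resistant heavy chain or a sensitive one present in excess. The limiting factor could be US11 or the cellular degradation machinery.

Question 2. What should go on the next plate?

Answer. Use 40, 8 and 2 ng of reporter, each with and without an unchanging US11 dose, and make up the DNA with a promoterless plasmid. Include a known sensitive heavy chain, and normalize to the response of luciferase-tagged CD99. If US11 removes a larger share of the light as the reporter dose falls, abundance was hiding sensitivity.

Question 3. Which wells should decide the call?

Answer. Use the lowest dose that reads reliably above background, and verify turnover by pulse-chase. Score the heavy chain as resistant only if its loss remains small with less reporter per cell, the sensitive control is degraded, and US11 does not hasten its decay in the chase.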